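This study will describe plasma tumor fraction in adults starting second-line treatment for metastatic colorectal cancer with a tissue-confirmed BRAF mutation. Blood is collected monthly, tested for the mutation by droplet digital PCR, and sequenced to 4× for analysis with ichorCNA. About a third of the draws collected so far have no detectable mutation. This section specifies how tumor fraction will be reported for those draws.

We will not impute values from the PCR detection limit, since one undetected locus can coexist with substantial tumor DNA. Because ichorCNA plateaus near 5% in some datasets and reaches zero in others, we will first measure our floor. We will identically process healthy plasma excluded from the normal panel and patient plasma with independently established low burden, favoring the patient range if it is higher. Draws clearly exceeding it will be reported as plausible tumor signal and compared with tissue and adjacent draws. The remainder, including zeros, will be reported as unquantifiable, with tumor DNA not excluded.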